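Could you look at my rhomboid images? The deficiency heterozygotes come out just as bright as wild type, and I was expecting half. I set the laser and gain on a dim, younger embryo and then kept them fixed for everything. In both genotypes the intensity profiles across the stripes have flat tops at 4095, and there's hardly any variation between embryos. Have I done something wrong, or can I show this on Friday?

Your images are saturated, so don't show them as evidence that the genotypes are equal. A 12-bit image tops out at 4095, and anything brighter gets that same value, which explains both the flat tops and the lack of variation. Keeping settings fixed was right, but they need to be set on the brightest sample. The clipped values can't be recovered, though your slides are probably fine.

1. Find the brightest wild-type embryo at the stage you want. With the saturation indicator on, lower the laser and gain until the peaks are around 3000.
2. Reimage about ten embryos per genotype in one session, matched for stage and orientation. Use previously unimaged ones if you can, to avoid bleaching effects.
3. Subtract background measured outside the stripes, and plot one value per embryo.

That should take about an afternoon. The heterozygotes may still come out above half, since compensation is possible, and with unsaturated images that would be worth following up. For that follow-up, use deficiency fathers and wild-type mothers, since a mother's deficiency can alter her eggs and may itself shift expression.

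If you can't get on the microscope before Friday, show the current images for the expression pattern only, labeled as saturated, and say that the measurement is being repeated. Leave out stripe widths too, since clipping distorts them.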